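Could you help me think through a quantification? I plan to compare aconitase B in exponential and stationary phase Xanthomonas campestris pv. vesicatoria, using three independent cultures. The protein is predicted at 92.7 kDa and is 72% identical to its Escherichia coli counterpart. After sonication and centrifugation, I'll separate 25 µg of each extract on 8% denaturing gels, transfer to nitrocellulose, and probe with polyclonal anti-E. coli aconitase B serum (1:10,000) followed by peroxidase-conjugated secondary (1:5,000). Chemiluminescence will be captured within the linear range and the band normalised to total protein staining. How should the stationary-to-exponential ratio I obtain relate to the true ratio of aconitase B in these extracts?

Let's start with what this serum was made for, E. coli aconitase B. A quantitative blot there relies on epitopes surviving denaturation, the protein being soluble, and nothing else reacting at that position. Do we have those properties in Xanthomonas? At 72% identity, plenty of linear epitopes should remain for a polyclonal serum. Binding may be weaker, but by the same factor in both phases, so it cancels when we divide. The enzyme should be soluble here too, and losing its iron-sulfur cluster won't affect detection after denaturation.

Could we be measuring a neighbour? The obvious candidates are aconitase A-type proteins, which are similar in size and may be regulated differently. If one supplied half our exponential signal and stayed constant, a true doubling would read as 1.5-fold. But the A and B families are only distantly related and share few continuous stretches of sequence. At 1:10,000, they are unlikely to contribute much beside an abundant, closely matched target. An acnB deletion extract would confirm this if one is handy.

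With linear detection and total protein normalisation, we should therefore obtain approximately the true stationary-to-exponential ratio, with no species correction. It describes aconitase B protein, active or not, per unit of soluble protein.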